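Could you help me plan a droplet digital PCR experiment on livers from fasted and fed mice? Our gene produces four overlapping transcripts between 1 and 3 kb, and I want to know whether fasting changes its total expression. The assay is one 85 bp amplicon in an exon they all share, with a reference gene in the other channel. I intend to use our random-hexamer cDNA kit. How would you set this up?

Your hexamer kit is suitable. Overlapping transcripts cause trouble when you identify them by which regions share a droplet. In that design, either one-step or two-step processing can make a whole RNA resemble shorter ones, to an extent that differs across labs, so it needs testing with an intact standard. You are counting one short amplicon per gene, and it counts equally well whether or not the rest of the transcript is attached.

1. Collect the same liver lobe at the same time of day from each mouse, and freeze it promptly.

2. Extract the RNA, treat it with DNase, and confirm that its quality is comparable between groups.

3. Reverse transcribe equal amounts with random hexamers, following the kit instructions. Process fasted and fed samples together, and include controls without reverse transcriptase to reveal leftover genomic DNA.

4. Try a dilution series of pooled cDNA. Choose a dilution at which counts scale with input and both channels retain plenty of negative droplets. If positive and negative clusters separate poorly, optimize the annealing temperature.

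5. Assemble reactions in your normal probe supermix, typically with 900 nM of each primer and 250 nM of each probe. Add no-template wells, then generate droplets, cycle and read them.

6. For each gene, calculate copies per droplet as −ln(negative droplets/total droplets), or use the concentration that the software derives from it. Double-positive droplets simply count toward both genes.

7. Confirm that the reference gene is stable per unit of input RNA, since fasting alters some common housekeeping genes. Then divide the target concentration by the reference concentration for each animal.

Average any technical replicates, treat each mouse as one observation, and report the fasted-to-fed ratio with its confidence interval as the change in total expression.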